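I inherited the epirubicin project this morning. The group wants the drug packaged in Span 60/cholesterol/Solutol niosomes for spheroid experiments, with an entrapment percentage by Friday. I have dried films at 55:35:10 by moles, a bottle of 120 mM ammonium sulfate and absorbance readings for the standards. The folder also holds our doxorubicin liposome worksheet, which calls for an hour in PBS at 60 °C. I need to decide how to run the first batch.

An entrapment value depends on both how readily drug enters and how long the vesicles keep their gradient. This membrane lets doxorubicin through without warming, and it loads worse at 60 °C, apparently because the gradient leaks away. I therefore have little reason to copy the worksheet. For doxorubicin, replacing PBS with pH 9 Tris also gives roughly double the uptake, probably by leaving more molecules uncharged.

I will hydrate in the ammonium sulfate, sonicate, extrude and exchange into 0.1 M Tris, pH 9.0. Straight afterward, nine parts vesicles will get one part 1 mg/mL drug in saline and go into a dark drawer. At 15, 30 and 60 minutes, I will pellet aliquots cold and calculate 100 × (1 − supernatant concentration/total concentration).

I cannot credit everything to the gradient, so I need Tris-filled vesicles too. A drug-only spin and totals taken before and after will flag precipitation or breakdown.

Even the doxorubicin evidence is slim, and epirubicin may differ. I will include small heated and PBS portions before committing the remaining films.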